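This method is for listing the compartments that a weakly expressed protein can reach when it has a more highly expressed, redundant paralog. Imaging a native-promoter GFP fusion only in wild type can miss an entire compartment. In Arabidopsis leaf protoplasts, BOLA1-GFP appears only in plastids, even at laser power that saturates them. It also labels mitochondria when its paralog BOLA4, which occupies both organelles, is knocked out, or when a strong promoter drives it in wild type.

At native expression in these cells, the paralog's presence keeps the mitochondrial signal undetectable, by an unknown mechanism. Wild-type mitochondria probably hold a pool too faint to see. It is also possible that the interventions create the visible pool, with the knockout redirecting the protein and overexpression causing spillover.

Transfect the native-promoter fusion into wild-type and paralog-knockout protoplasts in parallel. As a second test, transfect wild type with the fusion under a strong promoter such as UBIQUITIN10. Include the tagged paralog as a positive control, match imaging settings between genotypes, set background thresholds from dye-only cells, and record the fraction of positive cells.

One way to image is to wait 24 hours after transfection, stain mitochondria with 200 nM MitoTracker Orange for 3 minutes, and wash twice. Then expose for the faint compartment and judge overlap in single confocal sections.

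If a signal appears in the knockout but not in wild type, add back the untagged paralog or try a second knockout allele to confirm that it depends on the paralog. Measure your gene's transcript in the knockout to check for compensatory induction. Before calling the location normal, look for the protein in purified wild-type organelles.

The knockout effect is established for this one protein in leaf protoplasts. In stable seedlings, its native-promoter fusion is undetectable anywhere in wild type, and even the strong promoter and knockout together label only a few mitochondria. For other paralog pairs or species, include the knockout whenever one is readily available, and run a transient test before investing in stable lines. If you would have to make the knockout, try the strong promoter first.

Wild-type imaging alone is appropriate when you need only the predominant location, or when the fusion already labels every compartment in question, as BOLA4-GFP does. Otherwise, default to imaging the native-promoter fusion in both backgrounds plus the strong-promoter fusion in wild type, and report each location with the condition that revealed it.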